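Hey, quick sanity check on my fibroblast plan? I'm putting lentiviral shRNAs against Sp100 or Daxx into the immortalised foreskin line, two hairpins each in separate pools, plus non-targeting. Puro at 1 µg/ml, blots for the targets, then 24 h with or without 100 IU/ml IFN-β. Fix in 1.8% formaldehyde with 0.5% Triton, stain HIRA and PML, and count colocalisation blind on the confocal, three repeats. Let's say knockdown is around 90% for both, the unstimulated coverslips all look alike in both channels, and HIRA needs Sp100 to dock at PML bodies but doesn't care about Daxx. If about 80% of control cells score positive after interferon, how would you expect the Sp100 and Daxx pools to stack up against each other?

The hairpins are the first reagents that could do more than their intended job. If one lowered HIRA or disrupted PML bodies, the resulting loss of overlap would resemble failed docking. That would require a substantial change, however, and the unstimulated coverslips look alike in both channels. Two independent hairpins are also unlikely to share an off-target effect. Lentivirus and puromycin can stress cells or provoke some interferon signalling, but the non-targeting pool shares those steps, and a strong response should already have produced HIRA foci without added interferon.

Interferon itself has a second effect, because Sp100 is an interferon-induced protein. A pool with 10% of normal Sp100 at rest will probably contain more after 24 hours. The hairpin continues to act on new transcripts, though, and the control level rises too, so a large deficit should persist. Erasing the phenotype would require enough Sp100 to restore docking in most cells. Partial docking in a minority, especially cells with weak hairpin expression, is more likely. Including interferon-treated lysates on the planned blots would show how much protein returns.

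Triton in the fixative can remove some soluble HIRA before crosslinking is complete. This should mainly reduce the diffuse background in every pool. To distort the ranking, it would have to strip docked HIRA selectively from one knockdown, and there is little reason to expect that when docking is independent of Daxx and the same fixation preserves foci in 80% of controls.

Both Daxx pools should therefore score close to the control, at around 80% after interferon, while both Sp100 pools should score much lower. The Sp100 pools will probably remain somewhat above the unstimulated baseline, with the weaker hairpin leaving more positive cells. Their exact percentage cannot be calculated from a 90% bulk knockdown, but the ranking should be clear and the plan is sound.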